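A hasty observer of yeast given both sorbitol and mating pheromone might decide that each cell answers only one stimulus. In fact the combination kills many cells, for unknown reasons, and these stop making reporters and may fluoresce red. Survivors can answer both.

Cultured rat sensory neurons invite a similar mistake. A fragment that displaces a scaffold protein from the Golgi reduces survival over several days, possibly by building up there. Dying neurons extend no axons, exaggerating the block to regrowth. In both cases, incapacity is scored as regulation.

Consider a worked case.

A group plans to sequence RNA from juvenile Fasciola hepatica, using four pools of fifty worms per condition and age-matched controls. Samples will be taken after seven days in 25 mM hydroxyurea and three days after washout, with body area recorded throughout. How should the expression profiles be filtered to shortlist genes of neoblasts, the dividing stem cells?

The tempting filter, a fall followed by a rise, presumes that heavily exposed cells remain competent. Lasting injury removes that rise. Neoblasts here occupy the position of the yeast and neurons, so the filter would discard their genes and favour those reflecting growth or relief from stress. Pooled RNA offers no way to exclude affected cells individually, and neoblast death is unproven, so the filter itself must change.

This regimen cannot be analysed as a reversible arrest. Three days after washout, body growth has resumed but nuclei labelled by the thymidine analogue EdU remain scarce. Neoblast transcripts should remain low too. Divide each value by its control, and shortlist genes that fall and stay down with nanos, argonaute and EdU counts. Require rebound only at a dose shown to restore labelling.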